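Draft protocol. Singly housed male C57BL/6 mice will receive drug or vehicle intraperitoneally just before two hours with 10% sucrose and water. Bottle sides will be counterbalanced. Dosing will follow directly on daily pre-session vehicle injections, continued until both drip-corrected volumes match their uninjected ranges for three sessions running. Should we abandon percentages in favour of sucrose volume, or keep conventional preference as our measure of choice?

Comments. A percentage taken straight after an intervention invites caution, because the intervention may alter the total being divided by. In this assay, an unfamiliar injection can add water drinking and depress preference although sucrose consumption holds steady.

That requires mice that still react to being injected. Yours proceed only when their drinking, water included, is normal on injected days, and there is no break before dosing. The response fades under such daily repetition, and you will have seen that it has. Keep preference, with no further preparation.

1. Take the last vehicle sessions as baseline.
2. Dose the drug and vehicle groups on the next day.
3. Calculate 100 × sucrose / (sucrose + water), and compare groups, reporting the volumes alongside.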